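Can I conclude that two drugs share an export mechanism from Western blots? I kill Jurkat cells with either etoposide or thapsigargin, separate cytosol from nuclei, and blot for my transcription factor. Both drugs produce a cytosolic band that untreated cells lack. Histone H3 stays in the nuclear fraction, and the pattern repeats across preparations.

Cytosolic bands arise both when a protein is selectively exported and when dying nuclei lose soluble contents generally. Chromatin-bound H3 can stay behind either way. Reprobe for a soluble nuclear protein of similar size, ideally a paralog without the suspected regulation, under both drugs and before cells rupture. Calculate cytosolic signal over cytosolic plus nuclear signal, using background-subtracted bands from equal cell equivalents. If only your factor rises beyond untreated variation, release is selective relative to that protein. If both rise, it is not specific. Decide separately for each drug, because they may differ.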